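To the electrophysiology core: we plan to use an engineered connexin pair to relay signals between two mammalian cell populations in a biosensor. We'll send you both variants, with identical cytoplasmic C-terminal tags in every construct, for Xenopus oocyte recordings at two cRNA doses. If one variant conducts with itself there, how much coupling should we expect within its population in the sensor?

People often worry that tags will obstruct docking, but yours lie across the membrane from the docking loops.

The harder issue is that you want a forecast for one cell type from a measurement in another. That works only if the host makes no difference to the interaction, which the measurement itself can't establish. Projecting our frog currents onto your sensor could predict crosstalk that never appears, and cost you a working relay.

We therefore can't give you a number. The coupling might carry over, but an engineered connexin can also self-couple clearly in oocytes and add no detectable current in mammalian cells. That observation is confined to one variant and has no established explanation.

If we see a positive, please hold off redesigning and send mammalian expression plasmids. We'll confirm membrane localization in Cx43/Cx45 knockout cells, then patch about ten pairs each for both self pairings, the mixed pairing and untransfected controls. Redesign if self-coupling persists in those recordings.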